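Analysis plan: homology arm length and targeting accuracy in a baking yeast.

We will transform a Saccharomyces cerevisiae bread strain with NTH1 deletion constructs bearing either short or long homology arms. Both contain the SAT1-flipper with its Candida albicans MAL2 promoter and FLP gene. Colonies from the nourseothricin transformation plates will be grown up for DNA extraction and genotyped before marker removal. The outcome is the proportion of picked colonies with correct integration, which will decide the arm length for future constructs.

All candidates will be expanded on selective agar, and growth in liquid will not be an inclusion criterion. With this cassette integrated, S. cerevisiae grows poorly in nourseothricin broth, so excluding failed overnights would discard correct clones and distort the outcome. Drug-free broth could instead enrich cells that have lost the marker, since glucose does not fully silence this promoter.

Candidates and the parent will be streaked on YPD containing 10 or 75 µg/mL nourseothricin for two to three days at 28–30 °C. Using a concentration that suppresses the parent while transformants thrive, we will grow a 2 × 2 cm patch from each candidate for another one to two days and scrape it into water for extraction.

Accuracy will be the number positive at both junctions divided by the number picked. Excision products detected with flanking primers will be recorded separately.

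The broth problem is a qualitative finding in W303. We will check it in our background by growing a verified clone in both formats, without using that result to classify candidates.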